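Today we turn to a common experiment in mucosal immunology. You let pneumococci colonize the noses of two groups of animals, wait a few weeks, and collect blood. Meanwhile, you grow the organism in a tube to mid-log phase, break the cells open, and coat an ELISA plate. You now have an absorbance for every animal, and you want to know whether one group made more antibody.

Remember that a plate detects antibodies only to what you put on it. Your animals responded to bacteria living in biofilms, and a sizeable share of the proteins differs between that life and rapid growth in a tube. So your readings may be too low. Worse, if your groups differ mainly in antibodies to biofilm proteins, they will look the same.

The remedy is to run two coatings side by side. Grow one culture undisturbed in a polystyrene dish for 24 hours, rinse it, and keep what sticks. Harvest the other from broth at an optical density of 0.3 to 0.5. Lyse them the same way, coat overnight at 2 µg/mL, and titrate all sera, including naive ones, on each. Show both results and their ratio after subtracting background.

There is one condition: your coating strain must make a good biofilm, or you will gain little. Check with crystal violet.

Few strains have been examined, and support is better for IgG than IgA. Measure the gap yourself before you believe a negative result.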